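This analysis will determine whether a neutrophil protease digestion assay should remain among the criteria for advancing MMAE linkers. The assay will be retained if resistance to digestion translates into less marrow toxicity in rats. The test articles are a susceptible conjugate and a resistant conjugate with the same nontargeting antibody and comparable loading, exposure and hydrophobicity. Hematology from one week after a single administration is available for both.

The existing hematology will not decide the assay's future. Acute suppression appears to track hydrophobicity, whereas protease-related damage seems to emerge with repetition, so early similarity could wrongly retire a useful assay. New groups will receive vehicle or conjugate once weekly for four doses, starting on day 1. The primary contrast will compare the conjugates' neutrophil and reticulocyte counts before dosing on day 22 and on day 29. Late protection by the resistant linker, corroborated histologically, will favor retention. Because this timing is provisional, predose day 8 counts will check that the groups initially agree.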